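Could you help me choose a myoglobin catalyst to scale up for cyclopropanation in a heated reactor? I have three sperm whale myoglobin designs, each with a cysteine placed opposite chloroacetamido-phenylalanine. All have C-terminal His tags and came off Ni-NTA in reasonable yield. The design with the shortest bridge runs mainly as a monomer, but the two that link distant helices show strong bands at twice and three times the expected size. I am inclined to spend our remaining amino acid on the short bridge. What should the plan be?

Save most of that amino acid until you have remade all three designs on a small scale without the tag. With this electrophile, tagged protein purified on nickel can form dimers and oligomers even when the staple is well placed, so you could be discarding your best catalyst.

1. Insert a TAA stop ahead of the tag in each gene and express again. This is the change that matters most. Cleaving the tag afterward may be too late, because chains could already be joined.
2. Lyse in 20 mM potassium phosphate, 10 mM NaCl, pH 6.0. The mild acidity should slow thiol reactions during handling.
3. Apply the cleared lysate to SP Sepharose Fast Flow. Run a linear gradient to 500 mM NaCl in that buffer over 60 minutes at 1 mL/min. Inspect the fractions for amber-truncated chains, which the tag used to exclude.
4. Pool the full-length protein, concentrate it on a 10 kDa filter, and leave it overnight near pH 8.5 so that open staples can close.
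5. Exchange into 50 mM potassium phosphate, pH 7.0. Run SDS-PAGE beside the unstapled parent and quantify the bands by densitometry. The long bridges should migrate faster, while the short one may barely shift.
6. Confirm closure by a 36 Da loss in intact mass. Some untagged designs can still be roughly a quarter dimer, which you can remove on Superdex 75 in the pH 7.0 buffer.
7. Measure melting temperature, heme retention and cyclopropanation activity at your reactor temperature.

Choose the design to scale up from those last measurements. A complete staple may add no stability, and it can cost as much as tenfold in activity.

The evidence against the tagged route is narrow, and it does not tell us whether tag, resin or buffer is responsible. Load your old preparations beside the new ones to check whether it explains your bands.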